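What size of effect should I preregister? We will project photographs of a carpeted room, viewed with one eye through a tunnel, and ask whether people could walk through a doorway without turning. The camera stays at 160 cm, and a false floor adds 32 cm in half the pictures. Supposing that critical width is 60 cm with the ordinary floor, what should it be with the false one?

It is tempting to take off 20% and say 48 cm. But that treats a change made to a picture as an equal change in the viewer's perception. A perceived distance has two ends, and moving one doesn't guarantee that the other stays put.

Your lower end is the floor, and your upper end is apparent eye level, which can travel upward with it. No one knows why. With viewing tunnels, expect perhaps 0.3 to 0.5 of the geometric prediction, giving about 54 to 56 cm. Divided by 128 cm, that yields a larger ratio than baseline, which is easily misread as a breakdown of scaling.

Don't turn those figures into a correction, because even baseline eye level can be well above or below the vanishing point, depending on the scene. Preregister a measurement instead. Afterwards, from the same position, have everyone place a line at their eye level in each scene, averaging six to ten settings with balanced starting directions. Multiply its screen height above that doorway's base by the ratio of depicted doorway distance to screen distance. Predict, tentatively, that critical width will shrink in proportion to this subjective height, and publish the ratios for both heights.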